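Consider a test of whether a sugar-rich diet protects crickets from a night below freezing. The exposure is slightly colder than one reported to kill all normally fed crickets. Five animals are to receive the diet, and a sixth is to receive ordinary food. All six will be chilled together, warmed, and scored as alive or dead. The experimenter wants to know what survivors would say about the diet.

Suppose the diet is inert, so each cricket survives independently with probability s. The report's n untreated deaths had probability (1 − s)^n. Setting this to 0.05 gives the upper limit s = 1 − 0.05^(1/n), or 95% if one cricket was tested. Thus s = 0.5 remains plausible, even somewhat colder. The control then dies with probability 1/2, and at least two treated crickets live with probability 26/32. Multiplying gives apparent protection about 40% of the time. Therefore, expect surviving controls, randomize at least six crickets per group, and compare the groups directly.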